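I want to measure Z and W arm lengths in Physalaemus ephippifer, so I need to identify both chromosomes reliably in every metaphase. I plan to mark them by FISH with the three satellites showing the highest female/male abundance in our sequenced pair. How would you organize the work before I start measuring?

Validate the markers first. Ratios ignore position and count autosomal copies. In this frog, unbiased satellites can distinguish Z from W and the leader can be an autosomal polymorphism, though each failure rests largely on one family.

Hybridize your leader and two or three abundant unbiased families, considering the largest, to several frogs per sex, including the sequenced pair. Next try abundant biased families. Keep rare ones with ratios of at least 2 or no male reads, which give W-exclusive probes in a fish but remain unproven in frogs. Begin measuring once a probe separates Z from W consistently across animals.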